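Can the means of recovering a molecule change what it does? The A2A adenosine receptor is sometimes purified through a large tag on the tail that lies inside the cell. It then binds blocking drugs normally but responds much less sensitively to activating ones, probably because the tag hinders its signalling partner.

Probes that crosslink small molecules to RNA also need a tag for recovery. If it is present during crosslinking, the real target is still caught, but so is much else, probably through weak binding by the tag or linker. In each case, one expected interaction survives and conceals a change in others.

**Worked case**

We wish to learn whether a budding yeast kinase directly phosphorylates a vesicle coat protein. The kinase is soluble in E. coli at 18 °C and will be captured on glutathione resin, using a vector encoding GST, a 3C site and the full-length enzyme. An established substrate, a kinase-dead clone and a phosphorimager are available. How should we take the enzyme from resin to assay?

The choice determines whether a purification aid is still attached when function is measured, and so able to block or add contacts. The established substrate resembles the receptor's blocking drug, since it may register no change. The coat protein could resemble the extra RNA, and be falsely named a target.

This is a suspicion for the yeast enzyme, resting on one other kinase. GST-VRK1 preparations can phosphorylate histone H3 when cleaved VRK1 does not, despite satisfactory positive and kinase-dead controls. An accompanying contaminant is among the possible causes, so moving GST to the other end, as one would with the receptor's tag, might not help.

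Elute the fusion and divide it. Digest one half with 3C, remove free GST and protease, and take the other through a mock digestion. Verify cleavage and integrity on a gel. Titrate both on both substrates, matching molarity, time and exposure, and calculate the background-corrected ratio of coat protein to established substrate in the linear range. If the ratios agree and the dead mutant is silent, report direct phosphorylation in vitro. If cleavage removes only the coat protein signal, attribute it to the tagged preparation.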